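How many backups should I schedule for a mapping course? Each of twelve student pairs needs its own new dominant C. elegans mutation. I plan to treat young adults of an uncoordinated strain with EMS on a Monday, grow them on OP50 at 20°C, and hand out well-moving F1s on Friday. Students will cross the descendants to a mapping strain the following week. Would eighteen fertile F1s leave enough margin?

Best answer: Your margin depends on each chosen animal passing on what it displays, and these animals come from germ cells exposed at the last moment. There can be a lag of several divisions between injury to DNA and a permanent mutation. When the lag extends into embryonic development, the body can carry something that the eggs and sperm do not.

That is probably why suppressed F1s from adult-treated parents so seldom breed true. With eighteen, most of your class would be likely to return to plates of uncoordinated worms, with nothing to cross and the impression that they had picked badly. Six spares won't cover that.

Rebuild the calendar around treating L2 larvae, the stage to aim for when dominants are chosen in the F1. Hatch bleached eggs overnight without food, and give EMS about 16–24 hours after feeding at 20°C, timing the first molt beforehand if your strain is slow. Allow roughly two extra days for these parents to mature. Distribute them over many plates and search each repeatedly. Single several movers per positive plate, since some will be sterile, but regard platemates as one mutation. Nearly all fertile candidates should now transmit, so eighteen from separate plates is a reasonable target. Leave one more generation before class, and hand out only lines whose F2s you have seen moving well.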